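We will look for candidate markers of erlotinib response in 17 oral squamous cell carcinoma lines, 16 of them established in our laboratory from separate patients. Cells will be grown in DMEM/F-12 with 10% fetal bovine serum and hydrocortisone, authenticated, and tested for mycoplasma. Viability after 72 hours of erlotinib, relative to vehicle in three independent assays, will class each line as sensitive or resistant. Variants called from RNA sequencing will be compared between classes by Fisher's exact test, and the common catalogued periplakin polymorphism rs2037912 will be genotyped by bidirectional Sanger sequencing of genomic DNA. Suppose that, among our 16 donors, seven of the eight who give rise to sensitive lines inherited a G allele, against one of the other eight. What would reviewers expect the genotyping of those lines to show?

Reviewers would expect the lines to match their donors, with G present in about seven of the eight sensitive lines and one of the eight resistant lines, and the rest reading CC. That split gives a two-sided Fisher's exact P of about 0.01. The seventeenth line cannot be predicted from the donor information.

An inherited allele is present in the cells from which a tumour arises and normally persists in the derived line. Could G instead have appeared during establishment or culture? That would require a particular substitution at one particular base, followed by expansion of that clone to a level visible by Sanger sequencing. To create the association, this rare event would have to recur in several independent lines, mostly sensitive ones. This is a common polymorphism, and the donors here already carried it, so mutation in culture is not a credible explanation. Authentication covers the more ordinary risk of mixed-up lines.

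Loss of heterozygosity could make an occasional heterozygous donor's line read as homozygous, but is unlikely to erase the overall pattern. Bidirectional sequencing of genomic DNA should give clear calls regardless of how strongly each allele is expressed.

The genotyping should thus show inherited G enriched among sensitive lines. Because many variants are being screened in a small panel, this makes rs2037912 a candidate marker to test in an independent set.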